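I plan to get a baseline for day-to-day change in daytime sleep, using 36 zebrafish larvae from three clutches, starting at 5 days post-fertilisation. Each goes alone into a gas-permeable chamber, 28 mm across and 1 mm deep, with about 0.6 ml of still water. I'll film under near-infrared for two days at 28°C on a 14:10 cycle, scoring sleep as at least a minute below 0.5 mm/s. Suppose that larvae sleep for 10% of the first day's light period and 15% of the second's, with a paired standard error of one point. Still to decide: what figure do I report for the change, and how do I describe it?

The camera registers immobility, so a larva slowed by low oxygen could score as asleep even if sleep were unchanged. That would require demand to outrun supply by the second day. The water holds roughly 150 nmol of oxygen, a larva uses roughly 5–10 nmol per hour, and oxygen diffuses across 1 mm in minutes. With permeable walls continually replenishing it, depletion should be slight, and one day's growth will barely alter that.

Settling after transfer and dwindling yolk could also increase stillness. Either could plausibly contribute a few points, but both belong in a baseline for larvae kept this way. They limit attribution to age alone without invalidating the measurement. If there were no systematic change, the paired difference would usually fall within about two points of zero, whereas this one is five standard errors away.

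The figure to report is an increase of 5 percentage points, from 10% to 15% of the light period, with a 95% confidence interval of about 3 to 7 points (36 larvae, three clutches). That equals 42 more minutes per 14-hour day, from 84 to 126. It is best described as the baseline rise in immobility-defined daytime sleep between the first and second recording days, starting at 5 days post-fertilisation, in untreated larvae housed singly in these chambers.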